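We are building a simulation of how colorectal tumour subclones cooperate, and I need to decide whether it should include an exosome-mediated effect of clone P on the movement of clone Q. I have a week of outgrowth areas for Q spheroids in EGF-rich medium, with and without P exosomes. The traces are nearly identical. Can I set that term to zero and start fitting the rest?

Leave the term open. You measured Q while it had its own exosomes and abundant EGF, so its response may have been at a ceiling. A zero could misrepresent conditions where those signals are scarce.

Collect the missing data this way.

1. Choose a GW4869 concentration that Q tolerates all week and that lowers vesicle output per cell. Try 10–20 µM.
2. With equal DMSO throughout, prepare vehicle plus liposomes (A), vehicle plus P exosomes (B), continuous inhibitor plus liposomes (C), and continuous inhibitor plus P exosomes (D).
3. Supply exosomes from untreated P at 10 µg/mL of protein, at plating and every 48 hours. Normalise daily areas to time zero.
4. Estimate rescue as D − C. If inhibition is clear, calculate the fraction restored, (D − C)/(A − C). Test (D − C) − (B − A) across independent experiments.

Rescue would justify an effect when Q's supply is low, although it would not prove saturation. Before making the term specific to P, add back equal amounts of Q's exosomes under inhibition. Similar rescue would favour modelling a shared pool.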